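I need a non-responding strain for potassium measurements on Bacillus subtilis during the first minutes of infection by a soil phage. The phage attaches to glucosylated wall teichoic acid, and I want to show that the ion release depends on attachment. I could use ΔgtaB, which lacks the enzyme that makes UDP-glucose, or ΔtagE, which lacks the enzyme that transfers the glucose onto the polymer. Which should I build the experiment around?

I'll start with ΔtagE, because it removes the step that creates the binding site. On a pathway diagram the two deletions look equivalent, but such pairs can differ. With colicin N and E. coli K-12, the supply mutant ΔgalU releases potassium almost like wild type, while the transferase mutant ΔwaaG shows no response in a short, low-dose run. I can't assume that Bacillus and a phage will do the same, so I'll check.

I'll measure the parent, ΔgtaB and ΔtagE in one session, each with phage and with phage-free buffer, using my intended multiplicity and recording time. Plaque counts won't replace this, since I need a strain that is silent at the electrode.

Provided the parent responds, there are three outcomes to plan for. If both mutants match their untreated traces, either will do. If both respond, neither will. If only ΔgtaB responds, I'll drop it as a control and analyze its wall polymer before drawing any conclusion about the glucose.

I'll build the experiment around ΔtagE as soon as it passes that test.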